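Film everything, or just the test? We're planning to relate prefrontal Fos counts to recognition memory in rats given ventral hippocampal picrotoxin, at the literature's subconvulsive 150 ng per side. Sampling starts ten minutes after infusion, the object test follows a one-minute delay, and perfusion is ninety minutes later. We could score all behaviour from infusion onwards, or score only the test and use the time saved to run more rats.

You are correlating two outcomes of a treatment whose tolerability you're taking on trust. An unrecorded side effect that moves both can produce a convincing correlation, and more animals only make it look firmer. Seizure activity induces Fos and may also disturb object exploration, so you could end up describing a circuit for forgetting that really reflects which rats were most affected.

Score everything. Despite its label, that ventral dose can bring on seizure-related signs in a majority of rats and cut their sampling time. Neither avoiding aversive stress nor dropping to 100 ng guarantees otherwise. Labs disagree about this, so try a few of your own rats first, and reduce the dose if signs show.

In the main experiment, log wet dog shakes, twitching, wild running, clonic movements and loss of posture for every rat. Compare sample exploration with vehicle, and ask whether Fos and the deficit follow the signs. Only electrophysiology can exclude nonconvulsive seizures. Finally, include counterbalanced muscimol before crediting the cortex alone, because silencing the dorsal hippocampus can impair even one-minute recognition.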